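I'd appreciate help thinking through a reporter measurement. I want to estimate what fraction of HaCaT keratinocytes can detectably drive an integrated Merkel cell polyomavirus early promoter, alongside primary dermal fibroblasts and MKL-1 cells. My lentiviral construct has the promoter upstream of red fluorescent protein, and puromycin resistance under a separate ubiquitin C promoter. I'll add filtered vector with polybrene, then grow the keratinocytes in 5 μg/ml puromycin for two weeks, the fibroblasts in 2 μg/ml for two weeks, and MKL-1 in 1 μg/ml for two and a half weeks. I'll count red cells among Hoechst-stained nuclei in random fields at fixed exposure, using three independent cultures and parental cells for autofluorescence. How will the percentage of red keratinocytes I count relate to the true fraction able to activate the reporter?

The count is meaningful if the surviving cells carry the reporter and selection has not strongly favoured those that express it. Puromycin at 5 μg/ml is roughly five to ten times a typical killing concentration for HaCaT cells, and sensitive cells die within about two to four days. With ordinary medium changes, two weeks leaves very few untransduced cells to dilute the percentage.

Timing also works in the assay's favour. Red fluorescent proteins mature over roughly hours and turn over or are diluted within days, so expression has time to settle. With a doubling time of roughly one day, any protein carried in with the vector is diluted a thousandfold within ten divisions, and unintegrated vector is lost as well.

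The more serious possibility is that this relatively high dose exceeds the resistance of weakly expressing cells, enriching for multiple copies or permissive integration sites that also favour red fluorescence. To distort the answer greatly, it would have to kill a large share of transduced cells, with reporter activity closely tracking resistance. However, the resistance enzyme acts catalytically, and ubiquitin C-driven expression normally protects against doses in this range. Survival also does not require the viral promoter to be active. Some enrichment is plausible, especially for a reporter near the detection threshold, but it is unlikely to turn a rare response into a common one. Very heavy death after an efficient transduction would be the warning sign.

The percentage of red keratinocytes should therefore approximate the fraction able to drive the integrated reporter detectably, with at most a modest upward bias from selection. It needs no correction for initial transduction efficiency. Report it as the percentage of puromycin-selected cells above the parental fluorescence threshold, and avoid interpreting small differences between cell types, since their selection conditions and backgrounds differ.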